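Reading hastily, I'd call it a promoter mutation whenever bacteria express more of a selected gene while the adjacent copy-number marker stays unchanged. But a duplication can end between gene and marker. The gene is then amplified with nothing to announce it, and only measuring its own copy number reveals that.

My other reading concerns young brain organoids. Their medium can lack the thyroid hormone T3 although the tissue contains the enzyme that makes it. Possibly the hormone is trapped or degraded inside. In each case the report depends on a further step, being copied together or being released, which the real event can do without.

Now for next month's schedule.

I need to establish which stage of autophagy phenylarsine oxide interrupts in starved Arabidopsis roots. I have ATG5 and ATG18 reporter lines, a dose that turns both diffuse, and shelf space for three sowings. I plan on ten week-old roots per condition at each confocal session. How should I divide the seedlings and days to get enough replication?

My further step is clustering. Membrane-bound protein that isn't concentrated goes unreported, like the unmarked duplication or unreleased hormone. Spending all three sowings on microscopy would give me tight error bars around an apparent recruitment failure, and more roots would only repeat the bias.

The analogies can't tell me where the protein actually goes. What's known for this drug is that ATG18 remains in the membrane fraction and ATG5 builds up there, probably on stalled membranes too small to show. Images would put the block too early.

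So each sowing becomes one complete replicate, split between microscope and centrifuge, with most seedlings going to extracts. I'll treat fed, starved-vehicle and starved-inhibitor groups together and harvest at 30 minutes, before turnover lowers lipidated ATG8. Cleared, detergent-free homogenates get 20 minutes at 137,000 × g that day. I'll blot early proteins in lysate, supernatant and pellet, normalize pellets to PIP2;7, and run a separate urea gel for ATG8–PE. I must also sow an atg5 null to identify that band before I assign the stage.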